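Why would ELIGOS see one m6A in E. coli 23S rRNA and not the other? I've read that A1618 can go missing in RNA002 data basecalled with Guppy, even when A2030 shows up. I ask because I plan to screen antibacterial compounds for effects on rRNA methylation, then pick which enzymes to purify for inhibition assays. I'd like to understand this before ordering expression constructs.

Probably the same modification is just harder to detect at A1618, though reduced methylation among the molecules that get sequenced is still a possibility. What is known is that the miss occurs in a wild-type strain with both sites methylated, and that the A2030 signal does come from methylation at RlmJ's target. That strain's three rRNA m5C sites and m4Cm1402 are missed as well. Taken at face value, such blanks would make an inert compound look like an inhibitor of several enzymes.

Reports from different labs don't all agree, so let your own untreated wild type tell you which sites you can screen.

Prepare vehicle-only cultures alongside the treated ones and handle them identically. Wherever a treated sample lacks a call, check that it has 20 or more reads there. Subsample each vehicle replicate to that number and compare it, on its own, with unmodified transcripts. Scan 10 nucleotides upstream and downstream, as the signal may be offset or belong to another modification. You have a candidate loss only when all vehicle replicates are called and no neighbour is responsible. The rest are undetermined and need a different assay.

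For the adenosines, run SELECT qPCR with 100 ng of total RNA and normalise to an unmodified A close by. Count a site as methylated when it comes up at least one cycle after unmodified or knockout RNA. Both sites are detectable, A1618 only just. Don't dismiss weak inhibitors this way, because SELECT isn't validated for partial loss, and a roughly normal nanopore error rate can't exclude it.

For m5C, run CHEUI with a stoichiometry difference of 0.1 or more, adjusted P no greater than 0.05, and probability at least 0.9999 in native RNA but under 0.999 in the control. That retrieves C967 and C1962, whereas C1407 and m4Cm1402 take more lenient settings. Neighbouring bases and other cytidine modifications also trigger it, so a hit doesn't establish m5C.

Order the RlmJ construct if a compound removes a dependable A2030 call and SELECT on treated and untreated RNA agrees.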